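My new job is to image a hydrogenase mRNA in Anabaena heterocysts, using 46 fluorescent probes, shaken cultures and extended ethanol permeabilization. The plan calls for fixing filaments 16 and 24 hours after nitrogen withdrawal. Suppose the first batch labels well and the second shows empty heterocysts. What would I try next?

My readout depends on something crossing a partition, so failure to cross would look exactly like having nothing to detect. Culture inserts can hide lipid transfer between cells in that way, possibly by holding back large carriers.

My partition is the heterocyst envelope, which probably shuts probes out when newly made. I could wrongly record a vanished transcript, or abandon mature cells altogether. Yet the known behaviour, at least in one strain, is good labeling until about 20 hours, none at 24, and renewed labeling at 48.

I'll therefore keep the cultures going and fix more at 36 and 48 hours, testing entry with a ribosomal RNA probe. I mustn't assume that late positives are new proheterocysts. I'll identify mature cells by their thick envelopes and reduced pigment, then count how many label.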